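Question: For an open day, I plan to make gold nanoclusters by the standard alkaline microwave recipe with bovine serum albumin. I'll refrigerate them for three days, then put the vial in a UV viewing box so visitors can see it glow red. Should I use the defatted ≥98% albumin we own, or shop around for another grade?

Best answer: Depending on one version of a reagent can matter, because products sold for the same job may differ enough to tip a sensitive result. Two brands of the bacterial oxidase test, for unknown reasons, can give opposite readings on one isolate.

Your albumin has lost its bound fatty acids, which modestly raise the clusters' quantum yield. Someone chasing brightness would buy ≥98% albumin that hasn't been defatted, or gain about a quarter by adding six palmitic acids per defatted protein, before or just after synthesis.

But you only need a visible glow, and either high-purity grade provides that. Use the bottle you own and follow the recipe unchanged.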